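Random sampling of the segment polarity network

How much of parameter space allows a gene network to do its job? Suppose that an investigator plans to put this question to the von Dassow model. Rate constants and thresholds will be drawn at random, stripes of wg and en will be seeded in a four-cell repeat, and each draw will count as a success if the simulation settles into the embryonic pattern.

Leaving all unseeded species at zero misses most sets that can pattern. Embryos already express ci and ptc when en appears, and the following start yields roughly sixfold more successes.

For every draw, solve for steady-state ci, CI, CN, ptc and PTC with EN and HH absent. Assign these levels to all cells outside the en stripe, wg cells included, and keep zeros inside it. Seed wg at 1, with en and EN at 1 immediately posterior. Equilibrate the WG pools, leave the rest at zero, and judge the draw from that run.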